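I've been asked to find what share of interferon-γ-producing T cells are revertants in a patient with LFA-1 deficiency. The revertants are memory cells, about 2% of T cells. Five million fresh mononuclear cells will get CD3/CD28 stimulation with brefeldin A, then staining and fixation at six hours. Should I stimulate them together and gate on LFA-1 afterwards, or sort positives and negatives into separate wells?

Rarity is the first concern, but five million cells should include tens of thousands of revertants.

I am stimulating a mixture and then reading proportions, which misleads when one part outbreeds another. Memory revertants in this disease can fail to divide with CD3/CD28 while deficient cells multiply, so they all but vanish from expanded lines.

That takes rounds of division, though. Resting T cells need a day or more to complete their first, and mine will be fixed at six hours. Nothing can overgrow the revertants in that time, and sorting would only cost cells. I'll stimulate the mixture as usual, and distinguish the two populations by gating.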